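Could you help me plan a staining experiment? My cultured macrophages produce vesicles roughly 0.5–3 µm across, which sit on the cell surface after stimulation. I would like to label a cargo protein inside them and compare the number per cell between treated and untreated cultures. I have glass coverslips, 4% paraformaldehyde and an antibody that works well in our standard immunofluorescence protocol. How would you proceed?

Above all, cut the detergent to 0.0015% SDS plus 0.0006% Triton X-100. Standard protocols use around 0.1% Triton, yet a mixture of just 0.01% SDS and 0.004% Triton can release these vesicles from fixed cells. The cells stay behind, so the damage passes for low secretion.

Fix for 45 minutes at 37 °C, rinse gently, and record vesicles per cell by transmitted light. Add 150 µL of 0.1% SDS and 60 µL of 0.1% Triton to 9.79 mL of PBS, and leave this on for 8 minutes at room temperature. Follow with one careful PBS wash. Use 5% serum to block and an hour for each antibody, with no further detergent. In confocal stacks, score vesicles over 0.5 µm that lack DAPI-stained fragments.

Plan on losing roughly half anyway, and describe your numbers as underestimates. For each group, divide a final transmitted-light count by the initial one to get retention. The recipe is not widely validated, so confirm that your cargo signal exceeds isotype and no-detergent controls.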